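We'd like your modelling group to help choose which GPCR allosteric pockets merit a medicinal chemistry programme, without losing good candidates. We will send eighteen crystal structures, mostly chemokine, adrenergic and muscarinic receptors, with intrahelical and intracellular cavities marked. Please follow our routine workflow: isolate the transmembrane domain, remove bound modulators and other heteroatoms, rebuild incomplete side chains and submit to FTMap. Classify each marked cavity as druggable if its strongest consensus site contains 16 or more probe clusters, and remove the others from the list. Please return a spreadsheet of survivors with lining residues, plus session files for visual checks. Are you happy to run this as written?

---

The natural expectation is that this works. Sixteen probe clusters is the customary FTMap threshold, and these are enclosed cavities, so I am less worried about the missing membrane than I would be for lipid-facing sites. Pocket collapse should also be limited wherever a modulator was bound in the crystal, and rebuilt side chains can be inspected in the session files.

Could a good pocket still score below sixteen? FTMap retains only a few of the lowest-energy clusters for each of its sixteen probe types, across the whole submitted surface. A cavity's count therefore depends on what else is competing for those clusters. The threshold works best when the site of interest is the protein's dominant pocket.

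Here it often won't be. Removing all heteroatoms empties the orthosteric site too. Adrenergic and muscarinic receptors have deep, enclosed amine pockets, and chemokine receptors have a wide cavity with several subpockets. These could absorb much of the fixed allocation, leaving a tractable intracellular or vestibular site with perhaps ten clusters. Trimming to the transmembrane domain removes competition from fusion partners, but leaves this competitor intact. Nor would inspecting the survivors reveal the loss, since the affected pockets would already have been deleted.

I think it likely that this filter would discard some good candidates, though I can't predict which. So I would not run it quite as written. I would add a second mapping with the orthosteric region masked, taking care to leave adjoining marked cavities accessible. I would also use the pockets that held crystallographic modulators as positive controls, allowing the cutoff to eliminate anything only if it recovers them. You would receive the session files and a ranked spreadsheet of every cavity, with both scores and lining residues, and with low scorers flagged for review.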